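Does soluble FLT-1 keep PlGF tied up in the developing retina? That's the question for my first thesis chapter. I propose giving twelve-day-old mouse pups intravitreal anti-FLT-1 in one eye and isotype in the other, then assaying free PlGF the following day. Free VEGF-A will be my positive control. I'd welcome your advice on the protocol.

VEGF-A cannot vouch for PlGF release. The anti-FLT-1 antibody AF471 cuts retained VEGF-A signal on preloaded mouse FLT-1-Fc plates and leaves PlGF-2 signal standing. Whether receptor or plate holds that PlGF-2 is unsettled. Your control could therefore work while a PlGF pool goes unseen.

Test the two separately. Bind 2 ng/ml ligand to replicate receptor-Fc and equally blocked Fc-only wells for two hours at room temperature. Follow with six hours of antibody or isotype, bracketing the vitreous concentration and keeping ligand unchanged. After washing, take linear-range readings and deduct the Fc-only signal. Isotype wells must retain a clear difference, or your blocking or detection needs work.

Also make sure that 100 ng/ml FLT-1 silences your ELISA standards and that carried-over antibody doesn't shift them.

If the vitreous dose removes most receptor-dependent PlGF-2, go ahead with the pups. If not, receptor depletion is the first thing to try, though success with PlGF is uncertain. In that case, build the chapter around knockdown with verified protein loss, or around measuring complexes.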